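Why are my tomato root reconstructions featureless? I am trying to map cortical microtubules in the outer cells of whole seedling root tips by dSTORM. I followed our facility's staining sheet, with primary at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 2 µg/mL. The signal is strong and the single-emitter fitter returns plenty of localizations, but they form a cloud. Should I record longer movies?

Longer movies are unlikely to help, because you probably have far too much secondary. Walls force illumination deeper than TIRF, lighting up dye outside the focal plane, while crowded labels blink on top of one another.

Fix fresh roots, lightly digest the walls, and treat with 1 mg/mL sodium borohydride for 20 minutes. Keep your primary unchanged, but try the secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL for three hours at 37°C. Wash and postfix. Acquire 20,000-30,000 frames near 20 Hz, just below the critical angle, with beads to track drift.

Rank the samples by precision, using σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the PSF standard deviation, a is pixel size, N is photons per blink, and b is background noise in photons per pixel. Take the lowest σ that leaves filaments unbroken.

The likely range, 0.04-0.1 µg/mL, rests on limited Arabidopsis evidence, and labs have had mixed success. Run the whole series to check it in tomato.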